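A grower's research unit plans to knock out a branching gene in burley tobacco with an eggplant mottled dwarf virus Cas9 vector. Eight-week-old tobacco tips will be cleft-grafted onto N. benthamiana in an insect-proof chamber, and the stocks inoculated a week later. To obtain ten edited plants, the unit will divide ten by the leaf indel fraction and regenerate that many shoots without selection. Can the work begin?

Two stand-ins are being trusted: the direction of sap flow for successful delivery, and the makeup of a tissue for that of its descendants. The first can fail when infection spreads unequally after arrival. The second fails whenever some cells multiply more readily than others.

Both errors make this plan optimistic. Although a tobacco tip should import virus, it edits only about a third as well as a tobacco rootstock, probably because the rootstock is infected more extensively. Support for that ratio is narrow. Infected cells also appear to regenerate poorly, so the calculation would deliver around five edited plants instead of ten.

The unit should reverse the graft. Decapitate the tobacco, keep several leaves with their buds, and insert an N. benthamiana wedge into a split about 1 cm deep. Heal for seven days at 27°C and 80% humidity, then inoculate two scion leaves. Harvest young symptomatic tobacco leaves about five weeks later, and halve their indel fraction before dividing. At 50% leaf editing, ten edited plants require about forty shoots, with extra for chance.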